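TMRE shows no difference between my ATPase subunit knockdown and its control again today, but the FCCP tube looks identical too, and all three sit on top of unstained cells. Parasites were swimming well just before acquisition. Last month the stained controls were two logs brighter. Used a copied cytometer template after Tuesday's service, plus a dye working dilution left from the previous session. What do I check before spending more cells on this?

Check the cytometer channel first, then replace the dye. With stained controls sitting on unstained cells, you aren't detecting TMRE, so this says nothing about your knockdown.

1. The template or service may have changed the detection settings. Compare laser, filter and voltage with last month's FCS file. You want roughly 585/15 off the 561 nm laser, or the PE channel off the 488. Run fluorescent beads, and if they are dim or absent at the old settings, ask the facility to check the laser, delay and filters. Also confirm that compensation is off and the gate contains parasites.
2. The old working dilution may have faded or stuck to the tube. This becomes the favorite if beads look normal. Dilute fresh from a frozen DMSO stock on the day and keep it dark.
3. If both pass, check for a dilution error or dye loss during washing, and keep FCCP away from shared reagents.

Then spend just three tubes of control cells: unstained, fresh TMRE, and TMRE plus 20 µM FCCP. Use last month's conditions, or about 60 nM for 30 minutes at growth temperature, and run FCCP last to avoid carryover.

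If that is still flat, look at the stained cells under a fluorescence microscope. Bright mitochondria point to the cytometer, while dark ones call for new dye stock.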